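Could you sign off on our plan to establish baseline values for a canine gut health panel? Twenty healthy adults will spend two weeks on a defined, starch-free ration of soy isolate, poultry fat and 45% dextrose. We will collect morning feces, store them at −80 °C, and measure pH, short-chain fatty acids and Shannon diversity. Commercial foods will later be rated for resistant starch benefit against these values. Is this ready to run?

You are treating a specially constructed condition as the normal state. If the means of excluding one influence introduces another, the benchmark is displaced, and every later comparison inherits the error.

The added influence here is the dextrose. Dogs that enter healthy can develop diarrhea on that amount, probably because the sugar draws fluid into the bowel. Their pH could be unusually high and their fatty acids only about a third of those on ordinary food, so almost any product would earn a good rating. Diversity wouldn't necessarily warn you, as it can rise during diarrhea.

I would hold off until you know that the baseline doesn't describe sick dogs. Other groups' results are mixed, so pilot the ration in a few animals. Record intake, weight and fecal dry matter, and score stools from 1 (liquid) to 5 (hard), with 3.5–4 as the target. If stools are normal, the concern recedes. If they are loose, replace the dextrose with pregelatinized starch, confirm that the finished food is low in resistant starch, and repeat the pilot. A dry matter correction cannot repair a diarrheic baseline.

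Rate products only against a tolerated ration, and allow for small differences, because foods spanning about 0.5–2% resistant starch may be nearly indistinguishable in total fatty acids and microbiota.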